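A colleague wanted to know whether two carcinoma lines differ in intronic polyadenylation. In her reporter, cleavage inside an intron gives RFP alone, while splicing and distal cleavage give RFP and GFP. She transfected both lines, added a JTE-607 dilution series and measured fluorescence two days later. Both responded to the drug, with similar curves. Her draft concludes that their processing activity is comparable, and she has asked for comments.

Similar curves can arise either because the lines really are alike or because transient delivery has compressed their difference. This applies to intronic reporters as well as tandem ones. The drug response shows that her construct detects inhibition, but it does not qualify the assay for comparing lines.

She should repeat the experiment with the same reporter integrated by piggyBac, which can bring out the contrast present in endogenous genes. Why this helps is unknown, so she cannot assume that using less plasmid would do the same.

She needs an inducible cassette, a control without the intronic site, and three independent pools of each per line. After about two weeks of selection to clear free plasmid, she should induce and titrate JTE-607 from 0.1 to 10 µM. The readout is median log2(RFP/GFP) among RFP-positive cells, less the line's control value. A steeper fall points to higher processing activity.

This advice rests on little data, so she should also measure native intronic site usage before revising her conclusion.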